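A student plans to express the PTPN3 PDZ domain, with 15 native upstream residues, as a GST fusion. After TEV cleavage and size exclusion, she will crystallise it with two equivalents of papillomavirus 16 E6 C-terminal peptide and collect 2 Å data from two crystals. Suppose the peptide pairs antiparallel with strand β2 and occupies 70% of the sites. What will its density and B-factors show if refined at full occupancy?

Electron density is an average over all the unit cells in a crystal, so a peptide present in 70% of sites contributes about 70% of its full density. Occupancy scales that density, whereas the B-factor spreads it out. At 2 Å the two are strongly correlated, and refinement can largely compensate for excess occupancy by raising B.

The peptide should therefore appear as continuous, interpretable density alongside β2, somewhat weaker than the neighbouring protein. It will be clearest for the anchored C-terminal residues and fade towards the mobile N-terminus. Refined at full occupancy, its B-factors will exceed those of the atoms it contacts, by very roughly 10–25 Å². Some negative Fo–Fc density may remain over the best-ordered atoms, although the raised B-factors will absorb much of the mismatch.

The antiparallel pose will still be correct, and an omit map should recover it in both crystals. Refining one grouped peptide occupancy should give a value near 0.7 and bring the anchored residues' B-factors closer to those of the groove.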